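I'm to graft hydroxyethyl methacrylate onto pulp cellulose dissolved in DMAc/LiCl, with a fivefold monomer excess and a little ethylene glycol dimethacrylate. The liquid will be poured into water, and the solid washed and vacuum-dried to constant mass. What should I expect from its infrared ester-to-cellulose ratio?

Moisture could spoil the spectra, but the drying covers that. What bothers me is treating whatever comes down as one substance, since anything collected alongside it and giving the same signal swells the answer. Cell biologists can pellet plenty of shell protein from a mutant that builds no recognisable particles, probably because clumps on membrane scraps sediment too.

My equivalent of those clumps would be free polymer, crosslinked by the dimethacrylate and caught in the precipitate. I therefore suspect a high ratio that flatters the grafting. With the related monomer DMAEMA, microgel can provide most of the signal, yet at roughly 30 µm it is removable before water goes in. I don't know its abundance or size with my monomer.

I'll inspect a drop by dark-field microscopy, dilute a portion fivefold with DMAc/LiCl, spin at 1,450 × g for ten minutes and filter at 10–16 µm before precipitating. If I'm right, the washed pellet should show ester without cellulose, and the filtrate's product should give a lower ratio than unseparated material.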